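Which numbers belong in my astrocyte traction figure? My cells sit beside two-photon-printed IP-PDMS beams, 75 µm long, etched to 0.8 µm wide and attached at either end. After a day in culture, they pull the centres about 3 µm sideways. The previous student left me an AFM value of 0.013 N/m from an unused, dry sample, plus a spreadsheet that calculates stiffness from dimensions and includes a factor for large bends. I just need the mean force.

Best answer: You need one more measurement, the stiffness in liquid. Going from air to medium can drop it by a factor of around six, and it then stays much the same through warming and a two-day culture. Your apparent 39 nN is thus more likely 6 or 7. Mark that as provisional, since the factor may differ with your geometry and etch.

Mount a chip with edge beams at 90° in medium. Pick a calibrated tipless lever with k_c within threefold of 0.002 N/m, and ramp slowly against bare substrate and then midspan. Work out S = substrate slope/beam slope and k = k_c/[(S − 1)cos²θ], with θ being the lever's tilt. Go out to 3 µm. If the response is straight, multiply k by each live, single-cell deflection and average. If not, use the curve itself.

Skip both spreadsheet features. Tension-free models can underestimate even wet stiffness by three to eight times, perhaps because printed beams shrink taut. Their large-bend factor would then add too much stiffening to your measured value.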